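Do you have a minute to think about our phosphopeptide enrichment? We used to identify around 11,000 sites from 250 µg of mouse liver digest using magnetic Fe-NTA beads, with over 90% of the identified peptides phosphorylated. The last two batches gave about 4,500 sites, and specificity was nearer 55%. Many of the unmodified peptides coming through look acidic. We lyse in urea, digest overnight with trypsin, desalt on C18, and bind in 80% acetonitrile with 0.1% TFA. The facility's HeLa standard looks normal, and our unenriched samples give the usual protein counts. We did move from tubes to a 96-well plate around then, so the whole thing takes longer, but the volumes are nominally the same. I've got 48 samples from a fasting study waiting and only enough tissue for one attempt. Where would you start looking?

My best bet is acetonitrile evaporating during the slower plate workflow, shifting the binding conditions so acidic peptides compete. Make buffers fresh, cover reservoirs, seal the plate and work in small batches.

Next I'd suspect poor mixing or leftover wash liquid, so resuspend the beads fully and aspirate completely without drying them. Also check that redissolved peptides are properly acidic, since residual buffer favours carboxylate binding.

Using spare liver digest, compare tubes, your current plate routine and a quick, sealed plate in duplicate, with identical fresh buffers. If sealing rescues it, blame evaporation. If only tubes work, look at washing. If everything fails, desalt again and try new beads.

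Hold the 48 until specificity returns to 90%. Tubes in randomised batches of 12, each with a pooled control, are a good fallback.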